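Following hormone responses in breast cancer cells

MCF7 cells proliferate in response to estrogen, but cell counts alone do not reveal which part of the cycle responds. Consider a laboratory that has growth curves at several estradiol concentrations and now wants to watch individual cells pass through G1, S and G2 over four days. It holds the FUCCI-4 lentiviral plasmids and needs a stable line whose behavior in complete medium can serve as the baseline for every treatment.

Build the line with Cdt1, SLBP and Geminin alone. These resolve interphase and work in MCF7. Packaging the plasmids unchanged and sorting on H1-Maroon1 is simpler, but stable expression of that fusion can impair proliferation in U2OS. The evidence is slight and does not establish harm in MCF7. Deletion is a precaution against a slowed baseline, at the cost of a condensation marker this experiment does not require.

1. After verifying the map, release H1-Maroon1 from the SLBP plasmid with EcoRI. Recover the backbone from a gel, religate, and sequence the new junction.
2. Because the surviving colors all fluctuate, insert SV40-driven selection cassettes at MluI. The SLBP vector receives neomycin resistance, and the Geminin/Cdt1 vector receives hygromycin resistance.
3. Package the constructs individually and introduce both. Apply antibiotics for four to seven days, using MCF7 kill curves to refine starting doses of 200 µg/mL G418 and 150 µg/mL hygromycin.
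4. Sort unsynchronized cells no sooner than 48 hours after passage. On a Geminin-versus-SLBP plot colored by Cdt1, follow the cycling trajectory from G1 (low Geminin, moderate SLBP, modest Cdt1) through S (intermediate Geminin) to G2 (highest Geminin, falling SLBP).
5. Exclude the Geminin-low group brightest for both Cdt1 and SLBP. Such cells are often quiescent or senescent and could be mistaken for hormone-insensitive G1 cells. Place the boundary by staining a companion culture, where low Ki67, high p21 and enlarged nuclei identify them.
6. Freeze early passages, and return to freshly thawed, re-sorted stock within a month.
7. Detect nuclei in the combined three-channel image, correct each with its perinuclear background, and examine tracks for losses at cytokinesis.

Before varying estradiol, validate growth against parental MCF7, confirm phase assignments by DNA content, and complete a four-day trial movie. If chromosome condensation must also be seen, first compare lines with and without the chosen chromatin marker.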